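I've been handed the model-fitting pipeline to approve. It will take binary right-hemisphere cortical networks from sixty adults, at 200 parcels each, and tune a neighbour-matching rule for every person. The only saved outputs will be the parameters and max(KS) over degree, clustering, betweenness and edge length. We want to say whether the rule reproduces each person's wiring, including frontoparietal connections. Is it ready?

So one number will stand for many kinds of connection. That works only if it responds to mistakes in all of them. Otherwise, success on the part it weighs heavily conceals failure elsewhere.

Which part does this number weigh? It sees distributions only. Wrong short edges show up in clustering, probably because they leave local triangles unclosed. But a long frontal edge could end in temporal instead of parietal cortex, at the same length, and barely register. I could end up reporting that we reproduce pathways that are missing, with nothing saved to contradict me.

I need to remember that max(KS) punishes length-matched moves of short edges harder, while moves of long edges shift the hubs more. A low value will mostly reflect local structure, so I won't approve this until long-range accuracy has its own outputs. I'll save the generated networks, then add degree rank correlation and the fraction of empirical edges recovered, split at 30 and 90 mm. The size of the imbalance is poorly established, so I'll also calibrate on our data, rewiring shortest first, longest first and randomly, about 30 runs each, while tracking all four components and degree correlation.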